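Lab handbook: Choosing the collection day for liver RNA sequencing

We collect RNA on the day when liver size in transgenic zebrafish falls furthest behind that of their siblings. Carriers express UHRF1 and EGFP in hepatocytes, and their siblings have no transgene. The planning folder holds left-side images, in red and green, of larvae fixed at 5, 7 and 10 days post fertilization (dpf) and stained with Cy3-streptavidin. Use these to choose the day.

Streptavidin detects endogenous biotin, and UHRF1 livers stop staining by 7 dpf while sibling livers continue.

1. Inspect both channels at each age, because vanished staining can masquerade as the greatest size deficit.
2. Trace 5 dpf carriers independently in each color. EGFP/Cy3 area ratios must stay near one to justify mixing labels.
3. If they do, outline carriers by EGFP and siblings by Cy3 throughout, so unstained liver counts. Otherwise, measure sections.
4. Choose the day from those areas, checking some older livers anatomically because later agreement is assumed.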